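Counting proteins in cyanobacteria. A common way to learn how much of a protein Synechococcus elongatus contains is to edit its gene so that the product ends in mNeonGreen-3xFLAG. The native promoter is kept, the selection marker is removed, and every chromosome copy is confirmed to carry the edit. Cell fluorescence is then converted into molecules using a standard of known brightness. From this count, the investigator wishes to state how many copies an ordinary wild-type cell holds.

Such fusions typically accumulate to only about half the level of the untagged protein, even when that protein is a central metabolic enzyme. A perfectly calibrated count therefore tends to underestimate the wild type. Good correlation with published abundances is no safeguard, since a proportional loss preserves correlation.

Calculate wild-type copies as tagged copies / r, where r is the tagged-to-wild-type abundance ratio. Lacking a measurement, take r as 0.5 and **double the count**. This default has thin support, so allow for greater loss or none.

For accurate work, obtain r by mass spectrometry of shared native peptides in whole-cell lysates, using about four matched cultures per strain. Normalize to the bulk proteome, because binding partners may also decline. Exclude free fluorophore by western blot, and compare the answer, as a ratio, with absolute measurements from untagged cells.

Other organisms, tags and termini require their own ratios. The default also excludes Sec-exported proteins and fusions that mislocalize, distort cells or fail to segregate. Broad rankings can remain uncorrected.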